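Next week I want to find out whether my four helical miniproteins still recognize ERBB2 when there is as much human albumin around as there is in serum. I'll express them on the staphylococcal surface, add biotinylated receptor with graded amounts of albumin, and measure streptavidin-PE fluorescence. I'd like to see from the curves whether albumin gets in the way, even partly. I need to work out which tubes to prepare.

What would an unhindered binder look like? My instinct says a horizontal line, but with this display and stain, plenty of albumin can make binders brighter. Partial competition could disappear into that gain. My negative strain won't warn me, since only cells that bind the receptor show it.

So I need a sixth strain, carrying an unrelated protein that binds ERBB2 and ignores albumin, and I need it at every point. Four candidates, that reference and the negative, at 0, 30, 100, 300 and 600 µM albumin, make thirty tubes per replicate. All get the same receptor concentration.

I'll look at the controls first. If just the reference brightens, my baseline slopes. If both brighten, I'll suspect nonspecific staining. If the reference dims, I'll look for interference with the receptor or detection.

A candidate that dims while the reference holds or brightens suggests competition. One that brightens alongside it gets recorded as still binding, which proves neither better affinity nor zero competition. Their gains needn't be proportional, so I'll overlay the curves without dividing them. I'll request the reference strain today.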